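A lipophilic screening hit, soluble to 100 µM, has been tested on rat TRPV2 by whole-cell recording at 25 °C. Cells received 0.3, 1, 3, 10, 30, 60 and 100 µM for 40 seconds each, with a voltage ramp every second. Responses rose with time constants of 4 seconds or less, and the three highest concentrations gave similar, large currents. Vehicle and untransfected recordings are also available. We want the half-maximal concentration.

The analysis follows from what a reading at the end of an application represents.

After a concentration step, current moves from its previous level toward a new steady value. For a roughly exponential approach with time constant τ, the fraction of that change completed at time t is

f = 1 − exp(−t/τ).

A concentration-response fit assumes that f is close to 1 at every concentration. If it is not, the curve mixes speed with potency.

That failure occurs with some weak, poorly soluble agonists of rat TRPV2. Their currents are tiny, and even after sensitization they can rise for minutes at room temperature. Such compounds need one agonist-free heat ramp to about 60 °C and then a series run at a constant 42 °C.

Here, τ is at most 4 seconds and t is 40 seconds. Thus f is at least 1 − exp(−10), which exceeds 99.99%. The readings are steady-state currents, and the ordinary analysis applies without heating.

1. Extract the currents at −100 and +100 mV from each ramp. Keep them separate, because apparent potency can depend on voltage.
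2. Average the last five sweeps of each application and subtract the agonist-free baseline. This gives the evoked current I.
3. Inspect the vehicle and untransfected records to exclude drift and currents unrelated to TRPV2.
4. For each cell, fit I = Imax/[1 + (EC50/c)^h], where c is concentration, Imax is the limiting current and h is the Hill coefficient. Setting c equal to EC50 gives I = Imax/2, so this parameter is the requested concentration.
5. Check that the points bracket the midpoint and that the residuals show no trend. Agreement among the three highest concentrations already anchors Imax.
6. Average log EC50 across cells and convert back to a concentration. Report it with its confidence interval, the voltage and the recording temperature of 25 °C.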